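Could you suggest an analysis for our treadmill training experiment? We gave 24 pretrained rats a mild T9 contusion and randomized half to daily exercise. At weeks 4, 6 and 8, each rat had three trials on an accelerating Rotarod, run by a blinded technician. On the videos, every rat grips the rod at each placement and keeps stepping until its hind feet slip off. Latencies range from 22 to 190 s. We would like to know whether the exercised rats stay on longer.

Analyze the latencies as recorded. Rotarod data after thoracic injury need extra handling when some rats decline to grip, let go without effort or jump, and receive the same 0 s as rats that cannot support themselves. Those zeros add variance and dilute group differences. Your videos show gripping and stepping on every trial, and your shortest time is 22 s, so each value measures a real attempt.

1. Average the three trials for each rat at each week, keeping the short times, which reflect poor performance.
2. Fit a mixed model with group, week and their interaction as fixed effects and rat as a random intercept. Your sample size is 24 animals, however many trials they ran.
3. Inspect the residuals, and use log latency if the spread grows with the mean.
4. Report the exercise effect with its 95% confidence interval, and plot each rat's course.

Mention in the methods that all animals attempted all trials. You have nothing to recode or exclude, and the usual comparison answers your question.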